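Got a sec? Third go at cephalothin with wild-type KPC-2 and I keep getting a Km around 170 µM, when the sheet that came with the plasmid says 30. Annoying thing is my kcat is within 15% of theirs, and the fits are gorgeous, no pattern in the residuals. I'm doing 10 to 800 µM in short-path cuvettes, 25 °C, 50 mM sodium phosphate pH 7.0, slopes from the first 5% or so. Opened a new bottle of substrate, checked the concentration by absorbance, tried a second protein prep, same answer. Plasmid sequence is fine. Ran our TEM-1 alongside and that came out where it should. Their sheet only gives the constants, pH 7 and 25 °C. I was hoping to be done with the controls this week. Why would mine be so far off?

It's most likely your phosphate buffer. Phosphate competitively inhibits KPC-2, probably by occupying the pocket that binds the substrate's carboxylate. The apparent Km is Km × (1 + [phosphate]/Ki), and with a Ki of roughly 7 mM, 50 mM is enough to explain your gap. Competition leaves kcat alone and the curves hyperbolic, just as you see, and TEM-1 is barely affected. Your checks have already covered the substrate and protein well.

You can test this in an afternoon:

1. Compare buffers with the same enzyme and substrate stocks. Use 10, 50 and 100 mM phosphate, plus 10 mM HEPES with 150 mM NaCl, all with 0.1 mg/mL BSA at pH 7.0 and 25 °C. For a quick look, measure at 30 and 800 µM cephalothin. A Km falling from 170 to 30 µM would raise the first rate about threefold and barely change the second.
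2. Separate phosphate from ionic strength. Include 10 mM phosphate with about 80 mM NaCl, which roughly matches your present ionic strength. If Km stays well below 170 µM, phosphate itself is responsible. If it climbs back, it's a more general salt effect.
3. Run a full curve in the HEPES buffer, from about 5 to 300 µM, using 1 cm cuvettes at the low end for better signal. Keep HEPES at 10 mM, since more can also raise Km, and keep phosphate carried over from stocks below about 0.5 mM.

Meanwhile, ask whoever wrote the sheet for their buffer, construct and fitting method, and whether they measured that number or copied it. If changing buffer does nothing, compare against papers with stated conditions, since the sheet may be wrong or come from a different method.

I wouldn't do a fourth identical repeat or let this hold you up. If Km drops, use your wild-type value in HEPES as the baseline, especially for inhibitor work, because phosphate also inflates avibactam and clavulanate IC50 values. Your 170 µM still stands as an apparent Km in 50 mM phosphate. Keep the buffer identical for everything you compare, and report the composition alongside the constants.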